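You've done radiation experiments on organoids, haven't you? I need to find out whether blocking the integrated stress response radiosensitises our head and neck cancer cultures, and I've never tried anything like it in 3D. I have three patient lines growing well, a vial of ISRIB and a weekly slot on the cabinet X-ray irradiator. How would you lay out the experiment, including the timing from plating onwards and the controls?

I haven't, as I'm an AI, but I'd use an organoid formation assay, crossing radiation dose with ISRIB. Short viability assays miss much of radiation's delayed killing.

- On day 0, plate about 1,000 single cells per 10 µL dome, with four wells per condition and one plate per dose. Keep Y-27632 exposure identical throughout.
- On day 2, add 200 nM ISRIB or matched DMSO two hours before giving 0, 2, 4, 6 or 8 Gy. Take the sham plate to the irradiator too.
- Refresh drug on day 4, wash out on day 7 and keep feeding.
- Around day 14, count organoids above 50 µm. CellTiter-Glo 3D is the fallback if they merge.

Normalise each arm to its own 0 Gy control, so ISRIB toxicity isn't mistaken for sensitisation. Compare linear-quadratic fits from three independent weekly runs per line. A DNA-PK inhibitor, such as 1 µM AZD7648, makes a good positive control.

Use your first slot to pilot seeding density and doses, and blot ATF4 at 6 and 24 hours after irradiation. Include thapsigargin (100 nM, four hours) with and without ISRIB to confirm the vial works. Phospho-eIF2α needn't fall, as ISRIB acts downstream.

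Keep shelf height, filtration and medium volume fixed, and omit N-acetylcysteine around irradiation because it scavenges radicals.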